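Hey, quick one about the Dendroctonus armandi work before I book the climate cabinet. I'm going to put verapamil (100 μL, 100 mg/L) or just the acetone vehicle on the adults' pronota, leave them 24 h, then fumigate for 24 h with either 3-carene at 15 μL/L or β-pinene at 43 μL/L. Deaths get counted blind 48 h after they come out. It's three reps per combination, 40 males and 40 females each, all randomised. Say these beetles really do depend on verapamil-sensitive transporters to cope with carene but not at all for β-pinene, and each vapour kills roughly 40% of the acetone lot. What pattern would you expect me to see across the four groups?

From the beetle's side, the first event is a soaking. If 100 μL is per adult, that's several times its body volume, so much will run off and the nominal 10 μg of verapamil overstates the dose. Check that volume before starting. The acetone chills the beetle, disturbs its cuticular wax and evaporates, but both treatments get that, and it's already included in your 40% baseline.

The beetle then spends a day absorbing and clearing verapamil before meeting the vapour. Since inhibition is reversible, could it have recovered by then? It would need to clear most of the active dose, whereas the deposit on its cuticle should keep supplying drug. Some fading could shrink the effect, but I wouldn't expect it to erase it. With efflux impaired during fumigation, a carene-exposed beetle accumulates more damage, which your 48 h wait allows to show up as death.

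Verapamil also blocks calcium channels, so it might kill some beetles itself. However, those deaths would appear with both vapours. If it independently killed 20%, for example, both verapamil groups would rise from 40% to about 52%. Substantial killing seems unlikely with so much runoff, and it wouldn't produce a carene-only increase. Your β-pinene pair, matched for baseline mortality, already provides that check.

So, on your assumptions, I'd expect about 40% mortality for acetone plus carene, about 40% for acetone plus β-pinene, about 40% for verapamil plus β-pinene, and clearly higher mortality for verapamil plus carene. Something like 60–80% is plausible for that last group, though this is a rough guess that depends on the inhibition achieved and the steepness of the dose response. The result to test is the pretreatment-by-vapour interaction, with verapamil adding more deaths under carene than under β-pinene. I'd go ahead and book the cabinet.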